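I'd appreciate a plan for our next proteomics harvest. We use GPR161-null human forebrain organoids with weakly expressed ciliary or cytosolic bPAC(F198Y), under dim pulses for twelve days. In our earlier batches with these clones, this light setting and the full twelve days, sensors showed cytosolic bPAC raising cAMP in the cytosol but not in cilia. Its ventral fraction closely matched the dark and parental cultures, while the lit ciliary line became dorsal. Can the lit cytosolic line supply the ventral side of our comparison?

Yes, use it as planned. A cytosolic cyclase becomes a poor ventral control when it is strongly expressed and lit for long periods, because sustained cAMP can then suppress the ventralisation caused by GPR161 loss. The way to rule that out is to demonstrate compartment specificity at the actual dose and duration. You have done so in these clones, with both cAMP and cell fate as readouts.

Grow the two lines side by side, keeping the light intensity, pulse schedule and twelve-day window unchanged. Handle them under 660 nm light, and carry your usual dark and parental cultures alongside. Stain a few siblings for NKX2.1, NKX2.2 and PAX6 as routine batch quality control.

Harvest both lit groups at the same age from several independent differentiations, and randomise the order of sample preparation and injection. Compare protein abundance between the lines with differentiation batch as a blocking factor. The lit cytosolic line is a useful ventral comparator here, since it shares the light exposure and the presence of an active cyclase.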